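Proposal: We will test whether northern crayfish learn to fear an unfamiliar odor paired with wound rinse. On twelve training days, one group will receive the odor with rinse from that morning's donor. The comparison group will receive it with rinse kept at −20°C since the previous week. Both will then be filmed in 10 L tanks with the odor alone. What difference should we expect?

Review: Possibly none. Your contrast depends on a treatment having turned an active material into a blank. Such treatments often fall short, because recognition can rest on a small, hardy part of the original. People who count cell-derived membrane particles meet this when they add mild detergent as a negative control. The signal can actually climb, probably because the fragments still carry the proteins being detected.

Your freezer may be just as poor an eraser. Both groups would then be trained with alarm cue, and equal responses could be misread as a failure to learn.

Promptly frozen wound rinse from this species can still cause alarm after about a month, even diluted to one donor per 10 L. Why is unknown, and findings elsewhere are mixed, so first compare thawed rinse, fresh rinse and water on untrained animals moving in response to food odor.

Give your comparison group the unfamiliar odor with water. If the thawed rinse passes, use it for training and reduce twelve donors to three. Pool their rinse, 100 mL apiece, and freeze daily aliquots immediately. Dilute each tenfold on thawing, and deliver 20 mL per tank within 3.5 hours.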